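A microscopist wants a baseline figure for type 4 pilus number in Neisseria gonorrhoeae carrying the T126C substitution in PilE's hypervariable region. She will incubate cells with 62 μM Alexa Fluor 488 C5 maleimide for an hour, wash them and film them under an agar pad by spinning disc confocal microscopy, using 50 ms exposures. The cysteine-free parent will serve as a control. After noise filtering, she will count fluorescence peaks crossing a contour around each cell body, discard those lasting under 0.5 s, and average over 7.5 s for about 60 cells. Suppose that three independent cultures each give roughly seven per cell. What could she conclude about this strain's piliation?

Let's follow a pilus from labelling to counting. The introduced cysteine sits on an exposed part of PilE, so the maleimide can reach it, and labelled subunits are recycled through the membrane into new pili. The cysteine-free parent tells us how much signal arises without that site. If it shows no filaments, we can attribute the peaks to labelled pili.

We should ask whether the dye hinders assembly. It adds roughly 0.7 kDa to a subunit of about 18 kDa, in a region that naturally tolerates extensive sequence changes. To make seven seriously misleading, it would have to suppress something like half the pili, which is unlikely for a small adduct at that position. Her movies also offer a check, because pili that keep extending and retracting argue against badly impaired machinery.

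Next, could we be losing faint pili beside the bright cell body? Each micrometre of pilus contains roughly a thousand subunits, so even partial labelling should give a visible filament in 50 ms, and confocal sectioning reduces the haze. We will miss stubs that never reach the contour and some pili outside the focal plane, and we may count a bundle as one. However, the pad keeps much of the activity near one plane. At roughly 1 μm/s, a pilus that extends and retracts within half a second protrudes only about a quarter of a micrometre, so the time filter mainly removes noise and very short events. We should expect a modest undercount, with little reason to suspect a severalfold one.

So, given a clean control, she can conclude that this strain is reproducibly piliated, with about seven detectable pili per cell at any moment under these conditions. That is a sound baseline for comparisons made the same way, reported with the contour distance and the understanding that very short or bundled pili are undercounted.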